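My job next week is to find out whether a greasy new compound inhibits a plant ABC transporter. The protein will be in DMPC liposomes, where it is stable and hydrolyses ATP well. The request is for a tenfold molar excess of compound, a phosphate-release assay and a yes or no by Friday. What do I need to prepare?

Most people would run that single dose, but a negative could mislead me. MsbA is active in DMPC/DMPA, yet substantial inhibition there takes about a 300-fold excess of G907, while tenfold inhibits in POPE/POPG. My transporter may or may not behave similarly. I'll prepare both DMPC and plant-like liposomes and assay solvent alone and 10-, 100- and 300-fold excesses, matching lipid-to-protein ratio, temperature and preincubation. If neither responds, I'll check the compound and assay. If both respond at low doses, DMPC stays. If the plant-like liposomes need far less compound, I'll switch.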